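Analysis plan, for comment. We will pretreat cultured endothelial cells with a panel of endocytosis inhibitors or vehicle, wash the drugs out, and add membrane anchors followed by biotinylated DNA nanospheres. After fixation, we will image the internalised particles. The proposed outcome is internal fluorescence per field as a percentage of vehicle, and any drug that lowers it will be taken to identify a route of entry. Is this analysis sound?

Internal fluorescence depends on how many particles bind as well as how readily they enter. In endothelial cells, inhibitor pretreatment can lower surface signal along with uptake, even with anchors, for reasons that are unknown. The proposed outcome could therefore overstate the block, and we amend the plan as follows.

We will stain surface particles before permeabilisation and internal particles afterwards, using different dyes. We will count nuclei, express both signals per cell and per cell area, and compare each dye only with its own vehicle control. Conditions with lost or shrunken cells will be repeated at a lower dose or with gentler handling.

Where healthy cells show unchanged or higher surface signal, reduced uptake will be interpreted without correction. Where surface signal falls, our first attempt to separate binding from entry will be to titrate particles or anchors on vehicle-treated cells to the same surface level. Only an uptake shortfall that remains at matched binding will be attributed to impaired entry. Otherwise, we will report the pathway as unassigned.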